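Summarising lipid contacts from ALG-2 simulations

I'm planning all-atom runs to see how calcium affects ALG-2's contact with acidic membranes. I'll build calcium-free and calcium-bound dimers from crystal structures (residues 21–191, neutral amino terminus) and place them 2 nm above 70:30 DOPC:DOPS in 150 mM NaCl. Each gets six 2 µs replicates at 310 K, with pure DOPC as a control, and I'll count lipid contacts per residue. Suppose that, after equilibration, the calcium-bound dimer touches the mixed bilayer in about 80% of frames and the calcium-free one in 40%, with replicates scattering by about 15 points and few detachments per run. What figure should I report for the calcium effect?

Let's start with how much independent information we have. With few detachments, neighbouring frames largely repeat each other, so our units are the six runs. A scatter of 15 points gives a standard error on the difference of 15 × √(2/6), or about 9 points. Could the runs simply be stuck? If some stayed bound and others never landed, we would expect much wider scatter around 40%. Ours roughly fits a handful of exchanges per run, enough to resolve a large difference, though too few for precise kinetics.

Next, we have left out residues 1–20. To overturn the comparison, that segment would have to bind membranes strongly or differently with calcium. It is a flexible stretch rich in proline, glycine and alanine, with little charge. Both models lack it, and the neutral terminus avoids adding a false attraction to DOPS, so it is unlikely to explain 40 points.

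We should also consider that standard force fields can overbind calcium to lipid headgroups. That could inflate the gap if direct calcium–DOPS bridges sustain most contacts, which we can see in the trajectories. However, our ions sit in EF hands, largely coordinated by protein, and making the dimer less negative is itself a sound reason for more contact.

We should report that calcium raises contact occupancy by about 40 percentage points, from 40% to 80%, with a rough 95% interval of 20 to 60 points, alongside the DOPC result. That describes residues 21–191 in this box and force field, and should not be presented as a twofold change in affinity.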